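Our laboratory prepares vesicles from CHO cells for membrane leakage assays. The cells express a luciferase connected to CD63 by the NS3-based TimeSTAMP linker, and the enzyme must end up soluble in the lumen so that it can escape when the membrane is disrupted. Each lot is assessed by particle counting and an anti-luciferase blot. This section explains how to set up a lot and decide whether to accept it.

The share of cargo cut from its anchor is effectively settled by the time vesicles are isolated. This is known from limited work with Cre in human cells, so step 4 checks it for our system.

1. Leave asunaprevir out from transfection onward. Blocking the protease and washing later gives vesicles full of tethered cargo, while uninhibited cleavage seems slow enough to let sorting happen.
2. Treat one small culture with 3 µM drug to mark the intact fusion. Express unanchored luciferase in another to measure background loading.
3. Purify at roughly 48 hours and freeze, since days of warming are unlikely to liberate more enzyme.
4. Blot lysates and matched particle numbers, including vesicles kept for 0 and 24 hours at 37 °C. An unchanged free/(free + fusion) value supports skipping incubation.
5. Accept lots on free luciferase per particle, because a highly cleaved lot can still be poorly loaded. Confirm that added protease destroys the cargo only when detergent is present.
6. Replace failing lots. Consider recloning with the DnaB mini-intein (C1A, S155D), which may improve both loading and release.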